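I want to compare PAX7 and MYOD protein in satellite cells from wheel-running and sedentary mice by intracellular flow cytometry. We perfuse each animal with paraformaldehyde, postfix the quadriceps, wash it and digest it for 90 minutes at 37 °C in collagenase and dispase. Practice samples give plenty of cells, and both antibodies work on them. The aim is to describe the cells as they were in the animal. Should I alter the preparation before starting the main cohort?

You can keep it as it is. Long digestions are a concern with living muscle stem cells, which respond by activating p38 and JNK and lose potency. That is why transplant preparations need a short digestion with both kinases inhibited. Your muscle is fixed before it meets the enzymes, so its cells cannot mount that response, and inhibitors would add nothing. Digest for your usual 90 minutes, match fixation and staining between groups, set gates with fluorescence-minus-one controls, and treat each mouse as one replicate.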